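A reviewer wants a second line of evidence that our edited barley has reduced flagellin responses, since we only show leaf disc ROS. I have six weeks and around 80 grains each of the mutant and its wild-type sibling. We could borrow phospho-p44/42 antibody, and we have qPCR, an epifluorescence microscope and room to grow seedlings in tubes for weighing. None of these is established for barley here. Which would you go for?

I'd go for MAPK phosphorylation. It is a separate early output from ROS, needs little tissue, and the p44/42 antibody recognises a conserved activation motif and works in barley.

Sow about 15 grains per genotype now for a pilot, then three staggered batches of 12, leaving a reserve. At seven to ten days, cut discs or short segments from the first leaf and float them on water overnight so that wound activation subsides. Add flg22 gently to 1 µM, or the dose that best separated your genotypes for ROS, and freeze at 0, 5, 15 and 30 minutes, with a 15 minute water control. Pool three or four plants for 50 to 100 mg per sample.

Extract with protease and phosphatase inhibitors, load 20 to 30 µg on a 10% gel, and start with antibody at 1:2,000 in 5% BSA overnight at 4 °C. Look for induced bands around 40 to 48 kDa. Keep both genotypes on one blot and quantify three independent experiments against total protein. Include chitin to show that the mutant can still activate MAPKs, and pilot 100 nM flg22 too, since saturation can hide a partial defect.

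I'd rank the other options in this order:

- qPCR is the fallback, and may be better for a modest reduction. Freeze extra treated and mock tissue at one and three hours from the same experiments. Order primers now for three or four published barley elicitor-induced genes and two reference genes, and validate them on wild type.
- Callose staining is useful if the reviewer wants a later response, but infiltration and autofluorescence make it awkward in barley.
- Growth inhibition is the poorest bet, because grain reserves are likely to blunt the effect and optimisation would eat your seed.

If wild type shows no clear MAPK activation by the end of week three, move to qPCR on the frozen tissue, which still leaves time to finish.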